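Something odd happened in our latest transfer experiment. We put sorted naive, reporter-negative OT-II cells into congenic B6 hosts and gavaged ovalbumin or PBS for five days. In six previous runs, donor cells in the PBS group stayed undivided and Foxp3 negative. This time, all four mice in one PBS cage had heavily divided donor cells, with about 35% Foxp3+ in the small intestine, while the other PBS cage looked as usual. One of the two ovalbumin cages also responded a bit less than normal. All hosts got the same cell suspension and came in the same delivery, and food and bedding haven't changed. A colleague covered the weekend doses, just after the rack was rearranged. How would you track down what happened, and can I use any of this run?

Most likely, that PBS cage and the weaker ovalbumin cage were swapped for a weekend dose or two after the rack moved. One mix-up explains both results, since a single feed can drive OT-II division and Foxp3 induction, while a missed dose would only trim the response. Next likeliest is a shared needle or contaminated PBS, although that wouldn't explain the weaker cage, which could then be ordinary variation. The clean PBS cage argues against a problem with the cells.

Ask your colleague, without blame, to show you how they picked the cages, in what order, and with which tubes and needles. Compare old and new rack positions, and check ear marks against cards and the dosing log. If the odd PBS cage landed in the weak cage's old slot, you have a good answer. Overlay any division dye profiles too, as a later first exposure may leave fewer divisions, though that is only supporting evidence. If the trail goes cold, test leftover PBS on OT-II cells with splenic antigen-presenting cells for three days, alongside fresh PBS and an ovalbumin titration. A negative won't exclude needle carryover.

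The normal PBS and ovalbumin cages are usable as supporting data, provided their dosing checks out, but that leaves only one cage per treatment. Exclude the responding PBS cage as a suspected dosing error, and don't relabel it as treated, because its exposure is unknown. If the swap is confirmed, drop the weaker cage too. Otherwise, show the analysis with and without it, and report the exclusions either way. With six clean runs behind you, I'd repeat only if this one carried a new comparison.

For the next run, make fresh solutions, colour-match cage cards to tubes and dedicated needles, dose PBS first, and have each dose initialled against the cage ID. Preparing one labelled aliquot per cage per day also makes weekend cover much harder to get wrong.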